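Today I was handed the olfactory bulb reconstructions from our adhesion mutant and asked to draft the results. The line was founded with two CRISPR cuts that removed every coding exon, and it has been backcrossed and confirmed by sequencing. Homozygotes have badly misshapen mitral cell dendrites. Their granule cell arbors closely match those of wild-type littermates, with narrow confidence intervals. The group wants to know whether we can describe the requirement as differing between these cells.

Could leftover protein be protecting the granule cells? I would worry about that with a gene trap, where splicing can bypass the cassette and join intact coding exons. I would then want a germline deletion before calling any cell type independent of the gene.

These mice already lack every coding exon, so there is nothing to splice back together. I will run the usual comparison by animal and write that, at this age, the gene is required for mitral dendrite shape and dispensable for the granule cell features we measured.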